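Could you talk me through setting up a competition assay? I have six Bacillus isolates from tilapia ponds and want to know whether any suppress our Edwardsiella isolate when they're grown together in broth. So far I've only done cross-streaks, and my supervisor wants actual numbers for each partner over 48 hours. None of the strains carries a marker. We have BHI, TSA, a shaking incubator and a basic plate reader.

Grow each pair together and count both partners by plating, since OD cannot separate them. Edwardsiella ictaluri can form uncountable patches on plain BHI agar, probably because of peroxide, so add filter-sterilised bovine liver catalase at 100 U/mL to all counting agar, cooled to 45 to 50 °C. Your isolate may not need it, so omit it if plates with and without give equal counts of separate colonies.

Check that you can distinguish the partners. Bacillus usually makes large, matt colonies overnight, while Edwardsiella makes small, smooth ones by 48 hours. If Bacillus overruns the plates, count Edwardsiella on MacConkey with catalase, after confirming that recovery matches BHI with catalase and your Bacillus isolates do not grow.

Inoculate 10 mL of BHI in flasks with about 100,000 CFU/mL of each partner and shake at 28 °C and 180 rpm. Include every strain alone, and repeat on three separate days. Plate tenfold dilutions at 0, 8, 24 and 48 hours.

Report suppression as the log difference between Edwardsiella alone and in coculture. For promising isolates, test neutralised, filtered supernatant in the plate reader to look for secreted inhibitors.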